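A water microbiologist would naturally assume that colonies growing after a disinfectant pretreatment are the hardy mycobacteria it selects for. I've been reading that in stagnant, microbe-rich water, other survivors can take over the plate. Each sample's count needs correcting by the fraction of its own colonies confirmed as mycobacteria.

What I take from this is that an undiscriminating tally runs high, by an amount that varies from sample to sample.

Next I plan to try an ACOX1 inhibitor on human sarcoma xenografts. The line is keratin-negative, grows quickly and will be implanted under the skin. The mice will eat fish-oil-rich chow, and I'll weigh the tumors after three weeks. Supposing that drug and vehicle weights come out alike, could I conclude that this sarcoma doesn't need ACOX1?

A balance discriminates even less than that agar, so losses from the part I care about can be made good by anything else. Tumor weight is my raw colony count, and living sarcoma cells are my confirmed mycobacteria. If their fraction drops only under treatment, I'd overestimate the survivors and dismiss a real dependence.

In carcinoma xenografts on such chow, inhibiting ACOX1 can reduce cancer cells while bulk persists, probably through fluid, necrosis and perhaps stroma. There, efficacy should rest on non-necrotic, pan-keratin-positive cells across whole sections. I can only suspect the same of sarcoma, but equal weights wouldn't settle it. Keratin would also miss my cells, so I need a human-specific marker.

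I'll drain and reweigh each tumor, scan complete sections from at least three levels, and score marker-positive cells with intact nuclei outside necrosis. Raw weight will be secondary, and my conclusion will come from each tumor's own viable fraction times its drained weight.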